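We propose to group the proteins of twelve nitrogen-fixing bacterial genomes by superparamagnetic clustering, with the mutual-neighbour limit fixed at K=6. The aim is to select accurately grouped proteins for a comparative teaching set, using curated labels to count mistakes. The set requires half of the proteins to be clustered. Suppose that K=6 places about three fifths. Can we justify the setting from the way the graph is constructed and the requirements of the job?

An edge requires both proteins to rank each other within their top K, so small K leaves some proteins unplaced. Trouble arises when one chases these by reclustering at large K, which costs accuracy on bacterial genomes. Raising K in stages with assignments frozen is the remedy when coverage falls short.

Here, coverage minus requirement is 0.6 − 0.5 = 0.1, so there is no shortfall. Only accuracy remains to decide the choice, and on bacterial genomes fixed K=6 is at least as accurate as staging. We therefore keep the single run at K=6.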